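A band on a gel can vanish when one more nucleotide is supplied to an RNA polymerase. If the enzyme holds its template rigidly, a primer with an extra matching base works weakly at best, and the added nucleotide probably takes its place in the active site.

Likewise, when DNA breaks are tagged with fluorescent tails, some stay dark, probably because the enzyme adds natural nucleotides faster than dyed ones. In both cases, a usable substrate seems to lose to one that the enzyme handles better.

**Exercise**

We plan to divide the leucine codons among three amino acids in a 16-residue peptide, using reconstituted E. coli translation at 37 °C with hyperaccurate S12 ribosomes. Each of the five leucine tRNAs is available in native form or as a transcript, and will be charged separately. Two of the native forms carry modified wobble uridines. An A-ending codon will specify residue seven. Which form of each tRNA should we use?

**Solution**

Natural and synthetic substrates could end up sharing one site. Whenever they do, the favoured kind can take turns meant for the other. Here the ribosome is the enzyme, a transcript resembles the awkward primer or dyed nucleotide, and native tRNAs are favoured, probably because their modifications improve contacts with the ribosome and EF-Tu. Defeat would leave no missing band, however. Residue seven would simply be wrong in part of the product.

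Use transcripts for all five. Replacing only the two broad wobble readers leaves native tRNAs that can invade the transcripts' codons. Hyperaccurate ribosomes help, but while they reject third-position G:A pairs (anticodon base first), they admit C:A.

Evidence on mixed sets is thin, so measure before assigning codons. Charge each tRNA with a different leucine isotopologue and confirm equal charged amounts. Translate one reporter per codon for 30 minutes with about 5 µM of each tRNA, omitting free leucine and its synthetase. Give each codon to its dominant reader, expecting a share of about three quarters or more.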